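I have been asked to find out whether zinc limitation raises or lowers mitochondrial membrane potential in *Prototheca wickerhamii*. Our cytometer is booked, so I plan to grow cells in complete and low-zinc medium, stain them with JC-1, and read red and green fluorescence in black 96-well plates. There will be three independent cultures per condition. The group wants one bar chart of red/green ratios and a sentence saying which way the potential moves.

A hasty chart could get the direction backwards. In this walled alga, CCCP, an uncoupler that should dissipate the potential, can markedly shift JC-1 toward the reading normally called hyperpolarization. That is known from one strain and one staining protocol on a flow cytometer, and the cause is unknown. On my plate reader it is a risk, so I will assume neither a normal nor a reversed response.

What matters most is seeing whether a depolarizing control lowers the ratio in my own cells.

1. Before the main experiment, I will stain cells from both media after vehicle or 5, 20 and 50 µM CCCP, keeping solvent and cell density equal.
2. I will include dye-free wells for each condition, subtract their background, and inspect red and green separately before dividing.
3. If the ratio does not fall, I will try the same reagents on cells known to respond normally. Failure there too points to the reagents or the reader.
4. If only the alga misbehaves, I will try adjusting dye loading or using another potential-sensitive probe. Neither is an established remedy, and either must pass its own uncoupler control.
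5. Every experimental plate will carry vehicle and CCCP wells. I will also check that the zinc-limited cells are intact and that the medium adds no fluorescence.

I cannot rescue a wrong-way control by flipping the scale, because the dye may not be reporting potential at all. A reactive oxygen species assay might show injury, but it would not supply the direction.

If CCCP clearly lowers the ratio on the same plate and the other checks pass, I will read the chart conventionally. If it raises the ratio or leaves it flat, I will avoid even "consistent with hyperpolarization". I will plot the control beside any zinc effect and claim at most a possible mitochondrial perturbation of unknown direction.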